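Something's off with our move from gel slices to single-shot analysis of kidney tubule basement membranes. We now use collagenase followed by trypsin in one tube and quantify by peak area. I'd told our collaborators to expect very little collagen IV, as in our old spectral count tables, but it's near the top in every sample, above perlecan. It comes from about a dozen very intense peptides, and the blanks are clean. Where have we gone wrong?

You most likely haven't gone wrong anywhere. Collagen IV is a major component of tubular basement membrane, and collagenase needn't make it a minor hit when you analyze the whole digest by peak area. A place near the top, above perlecan, is reasonable. It was the old tables that made it look scarce.

Collagenase cuts the triple helix into small fragments that a tryptic search mostly misses, but leaves the C-terminal NC1 domains intact. Trypsin then turns these into a small set of abundant peptides, which are the likely source of your signal. A dozen peptides can only collect so many spectra, particularly with dynamic exclusion, whereas a huge protein like perlecan offers many more to count. Peak area captures how intense those few peptides are. The one-tube method also retains NC1 that the old workflow could have lost in a discarded supernatant or in gel regions you didn't sample.

To confirm this, map the peptides onto their chains. They should fall mostly within the last 230 or so residues, largely from α1 and α2. As a rough check, α1 should have about twice the area of α2, matching the trimer. If the peptides are mainly helical instead, the collagen IV is still real, but the collagenase may be underperforming, so check that the buffer has calcium and no EDTA. If you have the old raw files, extract the same peptides from slices around 25 and 50 kDa, where NC1 monomers and dimers run. Comparing spectral counts with areas in your new runs will also show how much of the change comes simply from the measure.

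Keep the new workflow, and quantify each chain with a fixed set of unique NC1 peptides, checking that the strongest aren't saturating. Avoid comparing the new values directly with the old counts, and treat rankings between proteins as approximate. Standard iBAQ will underestimate collagen IV here because it counts theoretical peptides from the helix you destroyed.

Once the mapping confirms it, you could tell your collaborators: "Collagen IV is abundant in these samples and is measured through its collagenase-resistant NC1 domains. Our earlier spectral counts underrepresented it."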